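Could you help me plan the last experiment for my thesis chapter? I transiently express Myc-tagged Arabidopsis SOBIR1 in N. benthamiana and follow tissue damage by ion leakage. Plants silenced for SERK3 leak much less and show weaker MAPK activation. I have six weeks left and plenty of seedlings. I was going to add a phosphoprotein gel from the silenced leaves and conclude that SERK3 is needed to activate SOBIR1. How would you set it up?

Your most useful addition is a test in unsilenced plants with matched receptor levels. Silencing SERK3/BAK1 can reduce SOBIR1 protein, even though disabling SOBIR1's own kinase increases it. Less leakage, weaker MAPK activation and a faint phosphoprotein band could all reflect receptor shortage.

1. Measure SOBIR1 in silenced and control leaves. Include P19 and harvest about 40 hours after infiltration, before collapse. Immunoprecipitate from equal total protein, since crude extracts may show nothing. Determine the fold change, and treat the phenotype as confounded if abundance falls. There may be too little receptor to measure phosphorylation.

2. In unsilenced plants, co-express SOBIR1 separately with a neutral control, wild-type BAK1, untagged BAK1 D416N and untagged BAK1 C408Y. Both variants compete with the endogenous co-receptor. D416N is kinase-dead, whereas C408Y impairs immunity but keeps most kinase activity. Begin at OD600 0.5 per construct and 1 for P19.

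3. Immunoprecipitate SOBIR1 and stain one gel with Pro-Q Diamond followed by Sypro Ruby. For the receptor band, calculate 100 × (sample Pro-Q/Sypro) ÷ (neutral control Pro-Q/Sypro). Include kinase-dead SOBIR1 to gauge background.

4. Confirm that SOBIR1 amounts are comparable, adjusting the inoculum if necessary, and measure cell death. If the variants reduce both death and relative phosphorylation compared with wild-type BAK1, you have support for a signalling role.

5. Try the same variants on Cf-4 with Avr4, to see whether the requirement extends to a ligand-triggered response.

When writing up, claim dependence on functional BAK1 only. These assays establish neither direct transphosphorylation nor the order of events. Stabilisation of SOBIR1 by BAK1 is also unproven, and the evidence for the drop is limited to one overexpressed receptor in one host. Silenced plants are badly stunted and might express transgenes poorly, so check SOBIR1 transcripts and an unrelated membrane protein before proposing it. Mention that silencing may affect related SERKs too.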